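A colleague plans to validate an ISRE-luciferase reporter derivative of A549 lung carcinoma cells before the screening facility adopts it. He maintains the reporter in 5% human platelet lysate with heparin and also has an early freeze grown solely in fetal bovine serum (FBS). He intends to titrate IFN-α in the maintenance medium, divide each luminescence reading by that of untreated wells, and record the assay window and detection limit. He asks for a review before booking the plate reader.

Move the validation into 10% FBS without lysate or heparin, starting from the early freeze. This applies to untreated wells as well as the IFN-α series, and it costs him little more than a thaw.

The reason comes from DBTRG-05MG glioblastoma cells. There, UltraGRO lysate with heparin elevates phospho-STAT1, phospho-STAT2 and phospho-IRF3 within 48 hours, with no stimulus, even when the lysate is reduced to 2.5%. At 5%, IFN-α, IFN-β and MxA transcripts go up too. The lysate is likely eliciting a type I interferon response. His A549 reporter may react similarly, and an active background could narrow the window or sensitise the cells. Dividing by untreated wells makes the background equal one however high it is, so his planned analysis would not reveal it.

Before the lysate-grown stock goes to the facility, he should examine it as follows.

1. Seed it without stimulus in maintenance medium, in 10% FBS, and in 10% FBS containing 2 U/mL heparin. The last condition tests heparin separately.
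2. Seed the early freeze in FBS alongside it. Recently transferred cells might remain activated, so they cannot replace this reference.
3. Treat parallel wells with interferon to confirm that each culture responds.
4. Harvest triplicates at 24 and 48 hours, blot for phospho-STAT1, and quantify IFN-β and MxA mRNA.
5. Report all values against the early freeze in FBS, on one common scale.

If the baseline is up, he can try two or three FBS passages and repeat these steps, abandoning that stock if the signal remains. Equally low baselines and similar responses in both media would justify keeping the lysate. Should the facility have to screen in lysate, it should confirm hits in medium without it. For now, he should book the reader and establish the window and detection limit with the early freeze in FBS.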